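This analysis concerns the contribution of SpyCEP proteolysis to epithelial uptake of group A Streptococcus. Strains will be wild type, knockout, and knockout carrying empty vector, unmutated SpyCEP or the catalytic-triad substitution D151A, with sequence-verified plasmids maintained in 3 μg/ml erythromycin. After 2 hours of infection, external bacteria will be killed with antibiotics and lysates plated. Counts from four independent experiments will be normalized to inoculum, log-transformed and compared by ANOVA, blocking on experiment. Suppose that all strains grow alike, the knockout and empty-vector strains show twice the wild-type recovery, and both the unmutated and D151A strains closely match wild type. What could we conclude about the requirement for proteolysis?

Let's start with what separates our strains besides proteolysis. The complemented strains carry a plasmid and have seen erythromycin, either of which could lower recovery and mimic rescue. But the empty-vector strain shares both and still matches the knockout, so we can attribute the return to wild-type levels to the SpyCEP insert.

Next we might worry that D151A destabilizes the protein or prevents its expression. If so, we would expect that strain to behave like empty vector, with doubled recovery. It rescues as well as the unmutated gene, so enough protein is evidently there to do the job.

Could we instead be seeing residual activity, amplified by plasmid expression? Removing the triad aspartate from a subtilisin-like protease typically cuts catalysis by several orders of magnitude, whereas extra gene copies might raise expression by roughly severalfold to tens of times. A small fraction of normal activity would then have to give complete rescue within two hours, which is unlikely. An IL-8 cleavage assay could confirm inactivity in our strain, but we have no particular reason to doubt it.

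We can therefore conclude that SpyCEP roughly halves the recovery of intracellular bacteria, and that its proteolytic activity is not required for this effect under these conditions. The informative comparisons are D151A against empty vector, showing rescue, and D151A against unmutated SpyCEP, whose confidence interval bounds any small catalytic contribution. Since we count viable, antibiotic-protected bacteria, uptake here means entry together with early intracellular survival.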